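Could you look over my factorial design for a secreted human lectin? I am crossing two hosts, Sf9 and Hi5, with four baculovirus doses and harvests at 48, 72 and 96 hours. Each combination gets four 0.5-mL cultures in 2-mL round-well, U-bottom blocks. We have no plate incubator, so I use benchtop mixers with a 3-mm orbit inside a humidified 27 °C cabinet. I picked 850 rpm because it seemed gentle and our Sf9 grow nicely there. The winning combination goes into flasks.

The factors are sensible, but run the mixers at 1,200 rpm. At 850 rpm, Hi5 tend to collect on the bottom, and so do Sf9 once infection enlarges them. Host, dose and harvest time all affect cell size, so poor suspension could masquerade as an effect of any of them. Replication cannot remove that bias.

Orbital acceleration is (2πN/60)² × d/2, with N in rpm and d the orbit diameter in meters. Your setting gives about 1.2 g, only half the 2.4 g at 1,200 rpm.

Because that target comes from a single laboratory, begin with a pilot block containing both hosts at your highest dose. When the cells have swollen, stop the mixer and immediately look for pellets. Sample near the surface before and after pipetting each well up and down. The two counts should agree, the breathable seal should be dry, and viability should track an infected flask.

Then run the full design at about 70% humidity, with flask references. Hold the speed through the last harvest, and use it for any virus you amplify in blocks.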